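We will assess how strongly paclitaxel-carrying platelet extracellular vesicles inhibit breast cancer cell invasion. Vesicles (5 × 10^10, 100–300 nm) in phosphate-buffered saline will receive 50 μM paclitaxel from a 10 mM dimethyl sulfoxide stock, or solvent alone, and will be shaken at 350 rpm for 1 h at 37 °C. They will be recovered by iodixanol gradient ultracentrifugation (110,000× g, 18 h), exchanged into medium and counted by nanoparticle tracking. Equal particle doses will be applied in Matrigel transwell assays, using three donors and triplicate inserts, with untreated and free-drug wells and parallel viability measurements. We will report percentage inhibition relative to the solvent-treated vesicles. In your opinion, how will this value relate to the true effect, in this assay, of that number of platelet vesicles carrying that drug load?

The value should be a fair estimate of the inhibition added by the drug load, within donor and assay variation. Loading damage could distort it, but the dimethyl sulfoxide is only 0.5%, and an hour of gentle shaking at 37 °C is unlikely to disrupt vesicles. The comparator receives the same solvent and handling. The gradient then separates vesicles from free drug and dense precipitate, and counting after recovery corrects for losses and would reveal substantial swelling or clumping. The untreated wells will show any effect of the vesicles themselves, while the viability measurements will indicate how much of the reduced invasion reflects cell killing.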